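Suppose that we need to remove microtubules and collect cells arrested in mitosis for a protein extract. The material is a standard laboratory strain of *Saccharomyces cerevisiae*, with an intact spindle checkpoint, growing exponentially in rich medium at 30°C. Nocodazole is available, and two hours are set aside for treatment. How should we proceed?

Cells might be feared to run straight through mitosis without a spindle, but the intact checkpoint holds them. We are, however, about to let one conventional strength do the job, and such strengths can leave a less sensitive target apparently untouched. Filaments chosen for a rat's paw, for example, are often too soft to make it withdraw its chin while feeding.

For that trap to operate, the target must differ from the one on which the strength was established. Thus *Podospora anserina*, mounted for immediate filming, can retain bundles at 175 µM nocodazole and need about 350 µM. Results vary by laboratory, so acute work on filamentous fungi calls for checking with a tubulin reporter.

Our cells are budding yeast, under the very conditions for which the conventional dose was developed. Add nocodazole to 15 µg/mL, about 50 µM, with 1% final DMSO. Shake for two hours and harvest the large-budded cells as usual.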